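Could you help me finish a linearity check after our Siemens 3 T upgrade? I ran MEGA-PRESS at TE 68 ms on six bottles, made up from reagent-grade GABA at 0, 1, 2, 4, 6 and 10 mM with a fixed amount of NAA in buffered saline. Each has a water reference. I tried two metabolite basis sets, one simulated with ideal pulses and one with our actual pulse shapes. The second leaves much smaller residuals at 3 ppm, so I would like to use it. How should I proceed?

A hasty verdict would reject your cleaner fit by treating these bottles as brains. In vivo, about half of the 3.0 ppm peak comes from macromolecules, and another feature lies at 3.2 ppm. If the basis lacks them, GABA may broaden over both, giving an excellent residual with a misleading amplitude. Your bottles contain two known small molecules in saline, so those tissue signals are absent. Your smaller residual has an ordinary explanation, which is that realistic pulses predict the edited multiplet better. Use that basis and carry on as normal.

1. Apply the same frequency and phase correction to every bottle, then form the difference spectra. NAA gives you a convenient reference.
2. Confirm that the basis matches the sequence timing and suits the bottles' temperature and pH, since these can alter peak shapes and positions.
3. Fit GABA and NAA with the realistic basis and a flat baseline, keeping settings identical throughout. Leave out any macromolecule component, which could only take signal away from real GABA.
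4. Check that the residuals resemble noise. Look hardest at the 10 mM bottle, where a shape mismatch will show most clearly. If structure remains, examine the shim, phase and alignment.
5. Divide each GABA amplitude by its water amplitude. That ratio is enough for linearity. For absolute concentrations, also account for water concentration, proton numbers, relaxation and any editing losses not already in the basis.
6. Fit the line, ratio = slope × prepared concentration + intercept. The intercept and the blank should both be near zero, and the deviations from the line should show no curvature.
7. Reposition and rescan one bottle a few times to estimate repeatability, and judge those deviations against it.

Report the slope, intercept and repeatability against your facility's tolerances. The prepared concentrations give you a direct check on the result.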